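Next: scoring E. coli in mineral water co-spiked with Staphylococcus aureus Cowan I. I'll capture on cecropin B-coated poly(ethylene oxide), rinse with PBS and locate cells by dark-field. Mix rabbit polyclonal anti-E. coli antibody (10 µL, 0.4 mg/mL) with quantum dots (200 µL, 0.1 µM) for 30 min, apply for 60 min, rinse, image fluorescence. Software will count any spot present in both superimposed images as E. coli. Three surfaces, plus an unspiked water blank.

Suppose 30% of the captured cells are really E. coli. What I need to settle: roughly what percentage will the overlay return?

The overlay will return 30% only if the label binds E. coli and leaves the other captured cells dark. Dark-field shows both species, so all the discrimination rests on the antibody.

The difficulty is the strain. Cowan I carries abundant surface protein A, which binds the Fc region of rabbit IgG strongly, whatever the antibody was raised against. The antibody–quantum dot complexes should therefore coat the staphylococci too, and a PBS rinse won't remove them. Could the dots hide the Fc? Simple mixing gives no control over orientation, so plenty should remain accessible. Nor is reagent limiting: 4 µg of IgG is roughly 10^13 molecules, far more than needed to label the cells on a small surface.

Both species will then appear in both images, and the software will call them all E. coli. Three surfaces will reproduce the same error, and the unspiked blank will look clean because it contains no staphylococci.

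I should add a Cowan I-only surface and switch to F(ab')2 fragments or chicken IgY against E. coli. Blocking with excess irrelevant rabbit IgG is an alternative, provided that control goes dark.

As planned, assuming efficient labelling, the overlay will score most of the captured cells as E. coli, probably approaching 100% instead of the true 30%.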